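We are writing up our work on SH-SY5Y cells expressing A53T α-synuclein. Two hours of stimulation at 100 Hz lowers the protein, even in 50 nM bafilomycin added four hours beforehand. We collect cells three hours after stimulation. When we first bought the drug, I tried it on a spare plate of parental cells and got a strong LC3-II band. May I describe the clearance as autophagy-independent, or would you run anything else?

Please hold that claim until you have measured LC3-II in stimulated, drug-treated cells. Stimulation can push it nearly back to baseline despite bafilomycin, which your spare plate could never reveal. Support for this comes from a single laboratory, so test your own setup.

1. Split the A53T cells into sham and stimulated groups, each with vehicle or continuous bafilomycin.
2. Keep your dosing schedule, but harvest the moment stimulation finishes. Your three-hour wait could conceal a lapse by letting LC3-II build up again.
3. Measure α-synuclein and loading-normalized LC3-II in independent repeats, confirming that the drug raises LC3-II in shams.
4. Subtract vehicle LC3-II from bafilomycin LC3-II within each group, and divide the stimulated difference by the sham difference.

A quotient near one, with continued α-synuclein loss, supports your wording. If it is reliably much smaller, report the route as unresolved. I would then examine cell survival and lysosomal acidity, and look for drug inactivation by stimulating cell-free bafilomycin medium and applying it to fresh cells. Any replacement inhibitor also needs checking under stimulation.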